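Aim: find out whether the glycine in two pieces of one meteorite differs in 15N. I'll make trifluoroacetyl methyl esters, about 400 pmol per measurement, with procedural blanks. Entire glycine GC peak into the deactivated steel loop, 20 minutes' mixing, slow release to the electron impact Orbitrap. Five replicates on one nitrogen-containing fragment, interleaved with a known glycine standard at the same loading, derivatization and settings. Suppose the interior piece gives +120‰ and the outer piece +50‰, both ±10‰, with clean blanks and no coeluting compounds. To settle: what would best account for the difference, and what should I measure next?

We have a gap of 70‰ with a combined uncertainty of about 14‰, so let's ask whether the measurement could create it. The column, loop and ion source can all fractionate nitrogen. But we collect the entire peak, mix it, and run the standard at the same loading and settings, so those biases should largely cancel. The derivatizing reagents add no nitrogen, either.

What doesn't the standard share? Mainly the meteorite matrix, which could alter recovery or derivatization yield. That might plausibly shift nitrogen by a few per mil, as a rough estimate, but we need 70‰ between two similar extracts. With no coelution to disturb the ion populations, that is very unlikely.

The pieces also differ in their exposure to Earth, and procedural blanks can't see glycine that entered the stone before extraction. Terrestrial glycine lies at roughly 0 to +10‰. If we take +5‰ and treat the interior as indigenous, the outer piece needs (120 − 50)/(120 − 5), or about 60%, terrestrial glycine. That is quite plausible for so common an amino acid, although native heterogeneity remains possible.

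So we read the difference as real, and best explained by terrestrial glycine diluting 15N-rich meteoritic glycine in the outer piece. Next we should measure glycine δ13C in both, correcting for derivative carbon, along with glycine abundance and alanine D/L ratios. Contamination predicts lighter carbon, extra glycine and an L excess outside, while largely nonbiological α-aminoisobutyric acid should keep the same δ15N. If that shifts too and alanine stays racemic, we should favour heterogeneity.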